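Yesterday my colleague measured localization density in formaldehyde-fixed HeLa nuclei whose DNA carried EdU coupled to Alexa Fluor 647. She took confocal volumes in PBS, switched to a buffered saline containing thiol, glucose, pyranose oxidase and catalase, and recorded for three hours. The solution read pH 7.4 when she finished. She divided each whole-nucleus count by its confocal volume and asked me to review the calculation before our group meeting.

Her calculation can stand. A volume measured in PBS becomes misleading when fixed nuclei are plunged into acid near pH 3.6, which can shrink them by roughly 40% within minutes. Experiments that need such acidity should reach it over hours, using glucose oxidase on the sample. Her solution, however, was still at pH 7.4 at the end, as expected with pyranose oxidase, which does not acidify. There was no acid step to correct for. She should report N/V, the count divided by the confocal volume, exactly as she planned.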